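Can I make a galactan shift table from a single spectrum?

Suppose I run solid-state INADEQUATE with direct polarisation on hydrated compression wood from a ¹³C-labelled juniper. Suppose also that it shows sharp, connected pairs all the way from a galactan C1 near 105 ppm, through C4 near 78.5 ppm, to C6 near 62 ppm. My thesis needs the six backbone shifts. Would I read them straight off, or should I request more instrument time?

You can read them straight off. Further experiments become necessary when the chain of correlations is incomplete, as it is in severe compression wood of radiata pine plantlets. There, only about two carbons per galactose can be distinguished, and the remedy is to record short-mixing cross-polarisation spin diffusion spectra and subtract the opposite-wood slices.

In the spectrum you describe, the path runs sharply from C1 to C6. No backbone shift is missing, so a subtraction would have nothing to recover for your table.

Do the standard bookkeeping. Two bonded carbons appear at the same double-quantum coordinate, equal to their shifts added together. Work through the five pairs from C1–C2 to C5–C6, making sure that each shared carbon has the same shift in successive pairs. State the referencing, temperature and recycle delay in the caption, and mention that the values come from direct polarisation.

Assign the six carbons from that spectrum and write up the table without requesting more time.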